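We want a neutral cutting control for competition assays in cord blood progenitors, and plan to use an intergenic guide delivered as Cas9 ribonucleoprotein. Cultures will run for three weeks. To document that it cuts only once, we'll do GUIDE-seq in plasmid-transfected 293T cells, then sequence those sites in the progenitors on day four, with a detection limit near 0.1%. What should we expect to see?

Best answer. Look at where your list of sites comes from: a proxy, with different cells and different exposure. People trust a proxy that exaggerates an effect, assuming that the real case will be a smaller copy of it. Yet the total can fall while the order of the contributors changes, so something invisible in the proxy can head the real list.

You may therefore see nothing at any 293T site and still be wrong to write "cuts only once". Progenitors can have measurable indels at computationally predicted sites that GUIDE-seq never reports, even when all its hits are negative. Infrequent breaks can escape tagging, and chromatin, repair or delivery possibly shifts the ranking. This is known to occur, but nobody can give you odds from the little evidence available.

Your documentation needs both sets of candidates, measured in the cord blood cells. Put the guide through a genome-wide search such as COSMID, permitting three mismatches in the 19 bases nearest the PAM, and add every result to your hits. Deep-sequence the lot under your assay's editing conditions, with unedited cells from the same cord, and repeat borderline sites in another donor. If all are negative, write "no indels detected above 0.1%", and say how many sites you tested and how you chose them.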